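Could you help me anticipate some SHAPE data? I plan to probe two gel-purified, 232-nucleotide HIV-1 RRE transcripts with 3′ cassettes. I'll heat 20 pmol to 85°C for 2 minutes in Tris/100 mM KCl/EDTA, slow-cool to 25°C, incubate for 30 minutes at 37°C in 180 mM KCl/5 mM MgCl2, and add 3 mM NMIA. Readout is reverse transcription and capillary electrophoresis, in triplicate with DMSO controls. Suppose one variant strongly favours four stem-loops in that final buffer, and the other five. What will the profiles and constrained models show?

NMIA acylates 2′-hydroxyls on flexible nucleotides, and reverse transcription converts those adducts into stops. The profile therefore reports local flexibility averaged over the population, without identifying pairing partners. Natural polymerase pauses and RNA breaks also give stops, but these appear in the DMSO controls and can be subtracted.

One concern is that slow cooling without magnesium could trap a fold that differs from the one preferred in the final buffer. To change the answer, that trap would have to hold a large share of the molecules through 30 minutes at 37°C with magnesium. Slow cooling generally favours stable secondary structure, and the alternatives here are a local rearrangement, so wholesale trapping against a strong preference is unlikely. NMIA's slow chemistry could also exaggerate a few slowly moving nucleotides, but 3 mM is an ordinary, sparse-labelling dose, and scattered outliers would not mimic the exchange of entire helices.

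A second concern is that the folding program could return different models from the sequence changes alone. If both RNAs actually shared one fold, their measured profiles would nearly superimpose except immediately around the substitutions. A real switch should instead change runs of nucleotides whose sequence is identical in both, so a difference plot separates these possibilities.

The expected result is two largely similar profiles with reproducible differences concentrated in the stem-loop III/IV region and the adjoining central junction. Stem I, branched stem-loop II and stem-loop V should look much alike, with quiet helices and reactive loops and bulges. Positions that exchange between paired and unpaired states should change reactivity, whereas those that merely swap partners may stay quiet. The constrained models should show separate stem-loops III and IV for the five-stem-loop variant and a combined III/IV hairpin for the four-stem-loop variant. Each will represent the dominant fold, without excluding a minor population of the other.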